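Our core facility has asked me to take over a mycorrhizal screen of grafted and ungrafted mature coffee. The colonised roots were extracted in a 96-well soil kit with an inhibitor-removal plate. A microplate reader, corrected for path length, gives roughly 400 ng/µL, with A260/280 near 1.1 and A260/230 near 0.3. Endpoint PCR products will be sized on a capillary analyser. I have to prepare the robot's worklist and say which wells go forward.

Every well goes forward. A routine purity filter would reject this whole plate, but a plate reader shares the weakness of any spectrophotometer: it cannot tell whether an absorbing compound inhibits Taq. The inhibitor-removal step gives me better grounds for optimism than the ratios give me for doubt. Redoing the plate with CTAB could improve the numbers slightly and lose the amplification.

I will set the robot's dilution factor to the reading divided by 20. For a typical well, that means 5 µL of extract plus 95 µL of water. There will probably be less DNA than the software claims, but this short ribosomal target has many copies.

Each 25 µL reaction gets 2 µL, with AMV4.5NF and AMDGR as primers. My pass criterion is a distinct peak near 300 bp that is absent from the no-template well. Negatives get higher and lower inputs, plus a control DNA spike to reveal inhibition.

Evidence is sparse and I have not validated this plate format, so I will run one column first. I expect peaks, and will score them only as present or absent.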